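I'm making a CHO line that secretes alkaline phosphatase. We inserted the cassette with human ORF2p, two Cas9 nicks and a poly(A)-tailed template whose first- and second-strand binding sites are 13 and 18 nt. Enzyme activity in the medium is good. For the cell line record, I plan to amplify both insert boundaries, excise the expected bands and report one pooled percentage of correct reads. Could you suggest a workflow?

Report each boundary separately, because pooling could blend a nearly perfect second-strand junction with a first-strand junction that is only half correct. ORF2p is drawn to poly(A) and can extend a poorly paired primer. It apparently begins some copies on the tail, leaving extra sequence outside a cassette that still expresses.

Cut generous gel slices that include products 80 bp shorter and many tens of bases longer, and make the analysis window equally broad. In independent edits, calculate each boundary's indel-free share of all quality-passing reads. Then compare frequent errors with your complete RNA. The segment between the first-strand site and the tail, often with an A/T run or a repeated site, points to tail priming.

If that pattern dominates, rebuild with both sites near 30 nt. This can lift clean reads to around four in five without much change in efficiency, whereas 50 nt reduces efficiency. Those expectations come from one human locus and need checking in CHO. Remeasure insertion rate and both boundaries, then confirm the full cassette with long reads.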